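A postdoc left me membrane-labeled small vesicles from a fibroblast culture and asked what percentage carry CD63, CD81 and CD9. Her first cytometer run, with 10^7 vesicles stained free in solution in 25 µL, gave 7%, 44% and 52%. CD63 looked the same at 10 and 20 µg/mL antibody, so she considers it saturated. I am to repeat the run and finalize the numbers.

Her plateau only shows that concentration stopped helping in 25 µL. A small reaction can undercount CD63 about fourfold while sparing CD81 and CD9. For each antibody, I will compare 25 with 100 µL, using 2.5 × 10^6 to 10^7 vesicles and 2.5–20 µg/mL, gated on dose-matched isotypes. I will keep the cheapest condition whose percentage positive cannot be raised by more volume, fewer vesicles or more antibody. The effect is known from melanoma vesicles, so these tubes will tell me whether it applies to ours.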